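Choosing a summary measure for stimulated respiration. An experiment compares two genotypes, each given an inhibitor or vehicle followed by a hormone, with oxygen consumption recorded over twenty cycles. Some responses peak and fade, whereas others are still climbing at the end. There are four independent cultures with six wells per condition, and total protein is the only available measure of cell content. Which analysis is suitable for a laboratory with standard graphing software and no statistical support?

Use the baseline-subtracted area under the curve over a fixed period after hormone addition, and analyse it with the culture as the experimental unit, giving n = 4. Area accommodates both transient and rising responses without curve fitting, whereas a peak is undefined for a trace that is still climbing.

For each well, take the mean of the last three readings before the inhibitor or vehicle as baseline. Subtract it from each reading after the hormone and calculate the net area, counting dips below baseline as negative. Use the same window throughout, ideally the whole period after hormone addition. Dividing by its duration gives the mean increase in oxygen consumption, which is easier to interpret.

Check separately whether the inhibitor shifted the baseline, and avoid fold changes, which such shifts distort. If it did, report the shift and the area from the post-inhibitor baseline too, and infer a blocked response only if both areas fall. An inhibitor that raises resting respiration shrinks that second area even when stimulated respiration is unchanged. If the inhibitor was added before recording began, compare absolute resting and stimulated rates with vehicle.

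Divide by each well's protein, then average the six wells to give one value per condition per culture. Protein is adequate provided the genotypes are similar in cell size and differentiation. If protein differs consistently between them, report the unnormalized results too.

Run a two-way ANOVA with genotype and inhibitor as factors, matching vehicle and inhibitor values from the same culture as repeated measures. Match across genotypes as well only if they were prepared and run in pairs. The interaction term tests whether the inhibitor's effect differs between genotypes; significance in one genotype but not the other does not establish that. Follow with Šidák-corrected comparisons of inhibitor against vehicle. If the software lacks this ANOVA, calculate inhibitor minus vehicle for each culture and compare those differences between genotypes with a t test. When responses are all positive and proportional inhibition is the question, analyse their logarithms.

Show the mean time courses alongside the four paired culture values, and report effect sizes with 95% confidence intervals, since four cultures can miss a moderate effect. Because equal areas can conceal different shapes, add the mean of the final three cycles as a secondary measure of how well the response is sustained.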